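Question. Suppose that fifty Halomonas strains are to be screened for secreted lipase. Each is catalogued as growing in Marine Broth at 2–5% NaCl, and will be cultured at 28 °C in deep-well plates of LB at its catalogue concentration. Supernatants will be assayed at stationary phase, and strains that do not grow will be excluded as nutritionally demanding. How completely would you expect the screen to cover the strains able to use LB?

Model answer. The design changes the medium while retaining a concentration recommended for the old one. Requirements can move with their surroundings, so an unchanged number may no longer be adequate, and the organism then appears unable to use the new food.

Here the catalogue salt levels will probably leave a sizeable minority of wells clear. Coverage will be incomplete, and any lipase producers among those strains will be missed.

In Halomonas the salt requirement varies with the base medium and is often higher in LB, although nobody knows why. A clear well therefore does not demonstrate a nutritional need. Expect about three in four such strains to grow at 8% NaCl without supplements. The screen should use LB with 80 g total NaCl per litre, with 20 g as the fallback. Preculture in those media beside Marine Broth controls, and allow 14 days from frozen stock before scoring failure.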